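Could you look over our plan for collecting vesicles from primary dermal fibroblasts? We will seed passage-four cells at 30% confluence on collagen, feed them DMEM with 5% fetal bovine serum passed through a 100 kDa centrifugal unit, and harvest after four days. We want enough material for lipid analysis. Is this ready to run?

Not quite. You are removing a contaminant by size from a mixture that your cells must then live on. A membrane holds back useful material along with unwanted material, and the cleanliness of the filtrate says nothing about what else has gone.

Here the bovine vesicles stay behind, but so does nearly nine tenths of the serum protein, including growth factors. Mesenchymal stem cells can divide slowly in such serum, even at 10%, while their viability looks normal. I suspect your fibroblasts could too, leaving you with a thin harvest that you would blame on low secretion.

Try polyethylene glycol (PEG) precipitation, which clears about as many particles and leaves roughly four times the protein. Add 25 mL of sterile 50% w/v PEG 6000 to 100 mL serum, hold overnight at 4°C, and spin at 1,500 × g for 30 minutes. Sterile-filter the supernatant and use it at 5%.

The evidence that this preserves growth is limited to one stem cell type. Before committing your flasks, count fibroblasts over four days in this medium and in 4% untreated serum, which matches the dilution.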